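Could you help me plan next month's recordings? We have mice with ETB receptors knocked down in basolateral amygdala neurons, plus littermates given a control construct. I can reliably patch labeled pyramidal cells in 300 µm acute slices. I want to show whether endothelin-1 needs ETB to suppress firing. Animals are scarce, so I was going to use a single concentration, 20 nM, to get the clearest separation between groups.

Cut that concentration about a hundredfold. At 20 nM, endothelin-1 will constrict the vessels in your slices, and neuronal knockdown won't prevent that. Recordings in both groups could deteriorate and lose their spikes, making ETB look unnecessary.

First, prepare a 100 nM intermediate. Use 100 µL per 50 mL of bath for 200 pM, with 50 or 25 µL as fallbacks for 100 or 50 pM.

Next, spend a few slices checking the dose, since the evidence for this ceiling is slim. Photograph a large vessel near your pipette before and during wash-in, one dose per slice. Accept the highest dose with no narrowing, no tissue shift and series resistance within 15% of baseline for half an hour.

Then compare groups using 500 ms steps from 0 to 500 pA, interleaving time-matched vehicle recordings. Control neurons should fire less and need more current, yet still spike. If ETB is required, knockdown should remove that change. If the separation looks small, resist raising the dose into the range that moves vessels.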